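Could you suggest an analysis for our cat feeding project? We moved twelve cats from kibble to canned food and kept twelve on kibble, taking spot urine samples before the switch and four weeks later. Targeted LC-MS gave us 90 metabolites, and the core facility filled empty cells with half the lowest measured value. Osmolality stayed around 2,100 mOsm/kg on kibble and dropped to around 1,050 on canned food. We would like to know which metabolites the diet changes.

Not every number in a urine table falls when the urine is diluted. Background signals may not, and your filled cells cannot. Dividing such values by osmolality would make them appear to double on canned food. Creatinine correction has the same weakness.

Start by getting the unfilled data. Review peaks in the most dilute samples, and count results below the quantification limit by diet and visit. Drop widely unreliable metabolites, or use them only where measurable. Keep and flag occasional low readings, and handle nondetects as censored.

Next, graph each raw concentration against osmolality on logarithmic axes, both overall and within each diet and visit, since real increases can mask dilution. Slopes near one justify division. Compounds that stay in a tight, level band should be documented and analyzed separately, undivided. There is no established threshold, so consider confidence intervals and assay precision.

Model log(concentration/osmolality) for the others, and reinspect any that simply double as osmolality halves. Your spot samples cannot confirm changes in the amount excreted.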